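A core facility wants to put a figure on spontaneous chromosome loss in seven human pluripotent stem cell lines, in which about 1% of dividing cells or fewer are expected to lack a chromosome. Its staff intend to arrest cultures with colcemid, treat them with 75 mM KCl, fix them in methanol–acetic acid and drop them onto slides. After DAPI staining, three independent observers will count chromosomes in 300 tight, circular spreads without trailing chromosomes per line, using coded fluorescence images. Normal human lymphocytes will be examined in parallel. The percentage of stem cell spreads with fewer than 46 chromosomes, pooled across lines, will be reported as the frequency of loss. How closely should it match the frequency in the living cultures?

I start with what a chromosome count assumes: that everything in the living cell stays together and remains visible on the slide. Hypotonic swelling and dropping were worked out largely on blood lymphocytes, for finding abnormalities shared by many cells. Even there, a few percent of spreads commonly come up short through scattering or overlap. Routine cytogenetics tolerates this by requiring the same loss in several cells, but here every short spread counts.

How large would that error need to be? Seven lines give 2,100 spreads, of which about 21 or fewer should show real loss. An artefact rate of just 1% would at least double the result, and a rough 3–5% would overwhelm it. Choosing tight, circular spreads removes obvious ruptures, but a chromosome that has drifted clear leaves no trail, and tight spreads hide more overlaps. Three observers will agree on a chromosome that is absent from the image, whatever removed it.

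Can the lymphocytes rescue this? Subtraction would require both cell types to swell, rupture and spread alike. Lymphocytes are fairly uniform suspension cells, whereas stem cells must be dissociated from colonies and may respond differently to the same hypotonic treatment. I can't assume their artefact rates agree to a fraction of a percent, and lymphocytes have some real loss of their own.

I therefore expect the pooled percentage to overstate loss in the living cultures, probably severalfold, with most short spreads created by preparation or counting. I would report it only as the frequency of hypodiploid spreads. To estimate real loss, I would use single-cell DNA sequencing of a few thousand intact cells, or interphase FISH with two probes per chromosome for chromosome-specific rates, remembering that both also sample non-dividing cells.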